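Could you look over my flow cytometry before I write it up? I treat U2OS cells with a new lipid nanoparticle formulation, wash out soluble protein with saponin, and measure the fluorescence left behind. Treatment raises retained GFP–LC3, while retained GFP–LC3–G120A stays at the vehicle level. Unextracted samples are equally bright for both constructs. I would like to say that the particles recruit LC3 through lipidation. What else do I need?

Run both constructs in ATG5-knockout U2OS cells alongside their parents first. Your cells contain native lipidated LC3, which might crowd G120A off membranes and leave it to wash away. Verify that the knockout lacks LC3-II after chloroquine, then subtract each line and construct's own vehicle fluorescence. Increased retention of both constructs in knockouts means lipidation is dispensable, provided imaging places them on membranes rather than aggregates. If neither increases and the target membranes persist, your claim is supported. Nobody knows how often particles produce such masking, so either outcome is possible.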